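On a DNA microarray, a real deletion covering three probes can score below a shallow artifact covering fifty, because the score rewards length as well as signal. Raising the threshold therefore throws away small true variants. Any pass mark that suits large examples risks removing a whole class of genuine small ones.

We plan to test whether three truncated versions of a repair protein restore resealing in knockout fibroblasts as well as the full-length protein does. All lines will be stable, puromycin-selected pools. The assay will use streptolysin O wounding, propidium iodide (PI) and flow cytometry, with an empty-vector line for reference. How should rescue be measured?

This job requires detecting small shortfalls, which vanish if only large ones qualify. A nearly resealed cell resembles the three-probe deletion, and a gate in the valley between PI peaks resembles the strict threshold. Such cells would count as repaired, so a partly functional construct could seem to rescue fully, and its missing domain would be judged dispensable.

Timing matters here as well, because one gentle dose followed by five minutes of recovery may let slow cells finish. Other labs do not uniformly find these effects, so the procedure includes a check.

1. Bind toxin on ice at several doses between 50 and 300 ng/ml.
2. Warm to 37 °C with calcium for one to two minutes, return to ice, and add PI.
3. Verify that all lines are similarly wounded without calcium.
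4. Fix each gate at the 99th percentile of that line's no-toxin peak, excluding dead cells, and report the percentage above it at every dose.
5. Overlay each truncation on the full-length control. Accept full rescue only if the percentages agree and there is no extra dim-peak shift or intermediate population.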